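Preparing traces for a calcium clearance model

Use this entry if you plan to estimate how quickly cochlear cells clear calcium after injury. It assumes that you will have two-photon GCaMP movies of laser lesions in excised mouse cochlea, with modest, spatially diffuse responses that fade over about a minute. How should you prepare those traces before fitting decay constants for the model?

1. Ablate several sites in about three age-matched, indicator-free animals at unchanged settings. Cochlear tissue can brighten by itself for about as long as averaged GCaMP responses, so a convincing decay doesn't establish calcium.

2. Analyse both sets identically and compare raw fluorescence changes, because differing baselines distort ratios.

3. If control brightening is negligible, fit as usual.

4. Otherwise, include indicator-free tissue in every condition, since its fading could masquerade as clearance. Fit only the clear excess in verified expressing cells, and leave traces without one out of the model.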